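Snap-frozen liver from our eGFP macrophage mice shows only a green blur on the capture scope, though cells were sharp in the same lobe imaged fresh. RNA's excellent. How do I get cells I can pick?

Try preserving the next liver with sucrose before freezing it. Freezing and thawing rupture membranes, so soluble eGFP spreads out of the macrophages as soon as the section thaws onto the slide. Fixing afterwards is usually too late. Sucrose alone keeps bright eGFP cells identifiable in brain without the RNA losses of fixation. Liver may differ, so check cell outlines and RNA integrity on fully dried sections from one mouse.

- Perfuse with 20 ml of PBS and then 20 ml of 20% sucrose in PBS.
- Cryoprotect 2 to 3 mm slices overnight in cold, RNase-free 30% sucrose, freeze in −40°C isopentane and cut at 8 µm.
- Move frozen slides straight into 70% ethanol, dehydrate through to xylene and vacuum dry for an hour.

If cells still blur, perfuse with 2% PFA and postfix slices for one to two hours at 4°C before the sucrose, keeping the shortest time that gives sharp cells. Then extract with an FFPE kit that includes proteinase K and heat reversal, and use a random-primed library prep. Expect some loss of RNA quality. Check the red channel too, as liver autofluorescence usually appears in both.

For the blocks you already have, it is too late for sucrose. Fix sections for two minutes in cold acetone or ethanol, stain for about five minutes with directly conjugated anti-F4/80 plus RNase inhibitor, then rinse and dehydrate quickly. Choose a red or far-red dye, and bear in mind that F4/80 may not match your reporter population exactly.

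If location doesn't matter, sorting GFP-positive cells from fresh, collagenase-digested liver is much faster.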